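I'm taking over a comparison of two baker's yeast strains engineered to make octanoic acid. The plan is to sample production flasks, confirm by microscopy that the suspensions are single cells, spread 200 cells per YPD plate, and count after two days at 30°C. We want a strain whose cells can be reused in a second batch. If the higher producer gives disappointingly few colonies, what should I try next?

Most people would blame clumping, but the microscope check will have excluded that.

I notice instead that the schedule comes from healthy cells and is being applied to burdened ones. Until enough time has passed, a delayed response and an absent one give the same reading. Cultured cerebellar neurons offer an example: suppressing the channel-associated protein DPP6 can appear to do little at one week yet clearly alter conductance after two, probably because the neurons have matured.

Here the deadline is day two, and the hidden responders would be acid-stressed yeast that haven't yet made visible colonies. I'd underestimate survival and might throw out a productive, reusable strain.

In E. coli making fatty acids, colonies can continue to emerge for about five days, probably as injured cells recover. Related strains differ in lag, and the laggard is sometimes much the more viable. For our yeast this is only a suspicion, and I can't borrow the timing.

So my next move would be to keep the same plates and recount until both strains plateau. I'll protect them from drying, hold blanks and a nonproducing control alongside, and mark new colonies every day. I'll set aside a week, extending it if needed to see two successive days with nothing new. If delay is responsible, the higher producer's day-two count should be a smaller share of its final count than the other strain's. If nothing more appears, the low count stands. Either way, I'll compare the strains on their final totals.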